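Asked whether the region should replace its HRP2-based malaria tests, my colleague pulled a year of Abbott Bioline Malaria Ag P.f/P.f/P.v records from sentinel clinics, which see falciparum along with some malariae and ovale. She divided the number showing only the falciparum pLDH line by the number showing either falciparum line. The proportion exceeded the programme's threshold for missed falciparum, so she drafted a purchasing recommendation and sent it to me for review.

A lone falciparum pLDH line arises when falciparum yields no detectable HRP2, but it also appears to be how most malariae and ovale infections read on this cassette. Her numerator could consist largely of those species, prompting a needless switch.

She should hold the recommendation and recode these records as "malaria positive, species unresolved", with no presumption of falciparum. After four-species PCR, she can recalculate, admitting only those confirmed as falciparum. Not every laboratory finds this cross-reaction, so she should also check which patterns each PCR-identified species gives in our clinics.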